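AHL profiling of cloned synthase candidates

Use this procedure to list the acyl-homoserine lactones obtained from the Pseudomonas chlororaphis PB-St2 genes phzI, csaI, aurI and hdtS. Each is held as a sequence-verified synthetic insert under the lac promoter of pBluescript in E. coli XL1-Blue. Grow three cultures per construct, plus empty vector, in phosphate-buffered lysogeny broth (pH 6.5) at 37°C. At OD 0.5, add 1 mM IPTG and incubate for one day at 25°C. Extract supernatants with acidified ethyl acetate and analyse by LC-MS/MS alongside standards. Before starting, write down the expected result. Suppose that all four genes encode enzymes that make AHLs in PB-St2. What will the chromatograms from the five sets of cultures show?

Let's start with what changes when we move these genes out of PB-St2. The empty vector accounts for medium and host background, but it cannot tell us whether E. coli supports each enzyme.

PhzI, CsaI and AurI are LuxI-type synthases, using S-adenosylmethionine and acyl carrier protein substrates that E. coli supplies. HdtS is less certain, because it belongs to the membrane-associated lysophosphatidic acid acyltransferase family. Still, we are supposing that it really makes AHLs. For it to appear inactive, it would have to misfold almost completely or need a Pseudomonas-specific partner. Nothing here points to either, and induction at 25°C with sensitive LC-MS/MS detection leaves room for weak activity.

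The hosts also differ in their acyl pools, and that does not cancel against the empty vector or the standards. It could readily shift product ratios or add minor products, but is unlikely to abolish synthesis. Meanwhile, pH 6.5 buffering and acidified extraction protect the lactone rings.

So we write down AHL peaks for all four constructs and none for the empty vector, since E. coli has no AHL synthase of its own. Peaks should match the standards in retention time and fragmentation, typically including m/z 102. We expect distinct, partly overlapping profiles, with hdtS possibly the weakest, and proportions that need not match those in PB-St2.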